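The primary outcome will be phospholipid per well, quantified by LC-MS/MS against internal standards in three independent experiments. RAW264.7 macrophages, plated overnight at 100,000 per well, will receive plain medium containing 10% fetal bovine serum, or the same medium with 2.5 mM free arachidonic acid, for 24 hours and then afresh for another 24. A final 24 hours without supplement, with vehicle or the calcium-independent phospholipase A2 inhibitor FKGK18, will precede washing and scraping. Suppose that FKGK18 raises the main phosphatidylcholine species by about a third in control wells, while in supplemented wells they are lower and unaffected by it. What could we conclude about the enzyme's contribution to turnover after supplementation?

Cells tolerate fatty acids in medium because albumin binds them and keeps the unbound concentration very low. Medium with 10% serum contains roughly 40 µM albumin, with only a handful of strong binding sites per molecule, enough for a few hundred micromolar fatty acid at most. At 2.5 mM there will be about sixty arachidonic acid molecules per albumin. The excess will disrupt membranes as a detergent does and will readily peroxidise. Most or all of the macrophages should die during the first exposure, well before FKGK18 is added, and medium changes and washing will remove their remains.

Lower phosphatidylcholine per well would therefore chiefly reflect lost cells, and the absence of an inhibitor effect would be expected from debris or a few damaged survivors. Internal standards correct for extraction and instrument response, but cannot correct for missing cells. Normalising to protein would not restore a meaningful comparison either.

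We could conclude nothing about the enzyme's contribution after supplementation. The rise of a third in control wells would remain consistent with a role in basal phosphatidylcholine turnover.

We will instead pilot roughly 10 to 100 µM arachidonic acid complexed to albumin, with a matched carrier control, and choose a dose that enriches phospholipids in arachidonate while preserving viability and cell number through the full 72 hours. The inhibitor comparison will then be run at that dose, with lipids expressed per cell or per unit of DNA.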